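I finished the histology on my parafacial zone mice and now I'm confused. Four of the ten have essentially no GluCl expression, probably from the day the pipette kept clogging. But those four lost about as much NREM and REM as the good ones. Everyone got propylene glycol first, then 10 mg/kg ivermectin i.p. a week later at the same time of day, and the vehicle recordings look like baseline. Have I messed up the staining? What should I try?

Your staining is probably fine, since the clogging explains the negatives. Most likely ivermectin itself reduced sleep: at 10 mg/kg i.p. it can increase wake and cut NREM and REM without GluCl, mimicking the silencing of sleep-promoting neurons. Your cells may still regulate sleep, but you can't attribute this effect to them.

- Give GluCl-free or beta-only mice vehicle and 5 and 10 mg/kg, recording a baseline day and at least 48 hours afterwards. Counterbalance with two-week washouts, since ivermectin always coming second leaves an order effect possible.
- Restain spare sections beside a known positive to exclude missed expression.
- Repeat in expressing and control mice at 5 mg/kg if it leaves control sleep alone, checking that it still suppresses firing. The window appears narrow, and 2.5 mg/kg may do nothing. Record four days and test whether the change from vehicle differs between groups.

Keep your four misses as informative controls. If no dose separates the groups, switch to hM4Di, again with ligand-treated controls.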